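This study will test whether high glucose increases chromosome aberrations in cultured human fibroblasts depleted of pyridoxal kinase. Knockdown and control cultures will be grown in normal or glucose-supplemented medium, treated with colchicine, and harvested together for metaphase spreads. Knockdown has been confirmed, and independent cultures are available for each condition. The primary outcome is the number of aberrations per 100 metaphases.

Arrest will be verified in every condition before breakage is compared. In fly brains mutant for this enzyme, 1% glucose leaves somewhat under half of mitotic cells with spindles after standard colchicine treatment. A shared harvest protocol therefore cannot guarantee equal arrest, although whether fibroblasts behave this way is unknown.

We will record anaphases, immunostain parallel cultures for tubulin, and divide spindle-bearing mitotic cells by all mitotic cells. If spindles disappear in every condition, the usual harvest will proceed.

If spindles persist in high-glucose knockdown cultures, we will pilot tyrosine at a final 1.7 mM throughout the exposure, allowing for what the medium already contains. In the fly brains, this approximately halves resistance without evidently affecting breaks. We will adopt it across all conditions only if it reduces spindle retention and gives breakage comparable to unsupplemented cultures. Pyridoxal phosphate will be confined to rescue controls, since it can suppress the outcome itself.

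Each culture will contribute one value, calculated as 100 × aberrations / metaphases. Spindle retention will be reported alongside it.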